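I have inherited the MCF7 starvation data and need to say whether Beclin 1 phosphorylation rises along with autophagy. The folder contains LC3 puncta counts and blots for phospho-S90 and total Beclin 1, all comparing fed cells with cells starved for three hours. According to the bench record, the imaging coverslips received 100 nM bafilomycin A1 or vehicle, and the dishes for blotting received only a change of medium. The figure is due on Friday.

Can I trust the fed baseline? I would doubt it if the blotted cells had sat in bafilomycin, since that dose can switch on S90 phosphorylation without starvation, seemingly through oxidants. But the drug went only onto the coverslips. My lysates never encountered it, so there is nothing to correct.

I'll do the usual calculation, dividing phospho-S90 by total Beclin 1 and then dividing each starved value by its fed partner. I can attribute a reproducible rise to starvation and plot it beside the puncta counts.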